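When is an edge in an image what it seems? In porous gels, stray droplets of matrix can sit inside the pores. A program that measures the distance to the nearest matrix accepts them as walls and underestimates pore size, even though it traces every edge correctly.

Plant geminivirus particles, normally two fused shells, have their own imitators. Separate shells, probably linked by DNA, lie in pairs and inflate estimates of correct assembly. In each case, an accurate outline is given the wrong identity.

Worked case

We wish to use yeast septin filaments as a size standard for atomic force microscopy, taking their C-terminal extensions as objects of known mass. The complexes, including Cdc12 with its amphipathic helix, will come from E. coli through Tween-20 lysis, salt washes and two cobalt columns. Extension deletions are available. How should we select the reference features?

Selecting protrusions by eye admits anything that protrudes. Like the droplet or the loose pair, a lipid cluster could be measured perfectly and misnamed. Imaging suggests that septins keep bacterial lipid through these steps, in clusters 32 nm apart. Equating such a cluster with a smaller domain would make later size estimates too low. Disappearance after deletion is no proof, because cargo goes with its holder.

Assay each construct first. Examine chloroform and methanol extracts for phospholipids and detergent, alongside a buffer blank. If lipid is found, try CHAPS on the immobilized protein, remove it, and retest for lipid and intact complexes. Select only features that persist in lipid-negative batches, keep a constant size and never fuse.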